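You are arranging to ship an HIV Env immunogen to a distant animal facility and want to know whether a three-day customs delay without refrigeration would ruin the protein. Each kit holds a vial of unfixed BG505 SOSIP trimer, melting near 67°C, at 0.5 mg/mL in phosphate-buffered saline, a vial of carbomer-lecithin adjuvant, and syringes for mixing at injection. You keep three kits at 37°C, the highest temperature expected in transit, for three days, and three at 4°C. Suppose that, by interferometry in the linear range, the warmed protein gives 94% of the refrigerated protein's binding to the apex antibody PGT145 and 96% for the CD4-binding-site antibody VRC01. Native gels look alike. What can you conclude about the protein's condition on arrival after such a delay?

The warmed protein spent the whole three days at the highest temperature you expect, so this is a demanding imitation of the delay. That temperature is about 30 degrees below the melting point, which makes wholesale unfolding unlikely. Slow damage can still occur well below melting, so the binding results carry more weight.

VRC01 alone would be only modest reassurance, because it can recognize Env that has lost its trimeric arrangement. PGT145 needs a properly assembled, closed apex, and you retain 94% of that binding. Since the measurement is in the linear range, saturation should not be hiding a large loss. Nor has the protein been crosslinked, so no fixative is holding damaged trimers together or altering the epitopes. The similar native gels also argue against substantial dissociation or aggregation.

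What about the other things in the kit? Carbomer is a charged, acidic polymer and lecithin interacts with hydrophobic surfaces, so days of warm contact with them could plausibly disturb a trimer. But they travel in their own vial and meet the protein only at injection. The syringes likewise have no contact with it in transit.

That leaves the buffer and the container. Phosphate buffer can shift in pH when it freezes, but your question concerns warmth. Vial walls can adsorb protein, though this should matter little at 0.5 mg/mL, and you warmed the actual kits, so the test already included those surfaces. An incubator does not reproduce shaking, but that belongs to any shipment, and sitting in customs adds little of it.

The remaining differences of 4% and 6% could be assay scatter or a small real loss. Three kits per condition may not distinguish these, but neither would amount to a ruined immunogen.

I would conclude that the protein should arrive essentially intact, with its native trimer antigenicity largely preserved, after three days at up to 37°C. Ship it as planned, with a temperature logger to show whether the journey stayed within the conditions you tested. I am quite confident of this for the protein, while the adjuvant's condition is something these measurements do not address.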